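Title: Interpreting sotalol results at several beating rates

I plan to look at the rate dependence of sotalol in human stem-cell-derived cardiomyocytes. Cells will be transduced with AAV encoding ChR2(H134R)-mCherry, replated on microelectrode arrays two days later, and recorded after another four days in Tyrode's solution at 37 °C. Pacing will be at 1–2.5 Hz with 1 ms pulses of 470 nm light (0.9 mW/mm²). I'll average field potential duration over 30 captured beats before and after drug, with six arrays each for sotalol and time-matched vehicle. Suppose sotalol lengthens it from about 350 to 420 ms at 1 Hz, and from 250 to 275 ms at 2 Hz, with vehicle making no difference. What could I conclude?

Your numbers give a prolongation of 70 ms, or 20%, at 1 Hz and 25 ms, or 10%, at 2 Hz. The effect shrinks in both absolute and proportional terms, so it isn't just a fixed percentage of a shorter baseline.

Pacing protocols of this kind come from electrically stimulated adult muscle, and assume that the stimulus is over well before repolarisation. ChR2(H134R) does keep conducting after the light goes off, but it closes with a time constant of roughly 10 to 20 ms, towards the faster end at 37 °C. After a 1 ms flash, essentially nothing should remain at 250 ms, and the channel passes little current near plateau voltages anyway. To create your result, it would need to alter sotalol's effect by tens of milliseconds, differently at each rate. That is implausible with the same brief pulse before and after drug.

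The method also assumes tissue that stays quiet between stimuli, whereas stem-cell-derived myocytes beat spontaneously and may outrun 1 Hz pacing. That would matter if the actual intervals differed from the imposed ones, but you are measuring captured beats. With sustained one-to-one capture, the rates are what you set. At 2 Hz, a 275 ms field potential also leaves about 225 ms before the next pulse, so repolarisation should be easy to distinguish.

You could conclude that sotalol prolongs repolarisation in these cells with reverse rate dependence, meaning that its effect is greater at slower rates. This fits its known block of the hERG current, IKr, and the unchanged vehicle arrays argue against drift. Report the changes at each paced rate without a rate-correction formula, using the other frequencies to fill in the curve. The experiment doesn't establish why the effect depends on rate, and its size may differ in adult myocardium, but the reading itself is sound.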